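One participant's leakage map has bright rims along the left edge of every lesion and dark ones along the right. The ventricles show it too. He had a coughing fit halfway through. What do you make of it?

This is almost certainly head motion. A sideways shift during the coughing would leave the later frames misaligned with the baseline, so one side of each boundary gains signal and the other loses it. The model reads that as positive and negative leakage. Real leakage wouldn't favour the same side of every lesion and the ventricles.

To confirm it, subtract a frame just before the cough from one just after, which should reproduce the rims. Then rigidly register every frame to a precontrast volume, using mutual information to cope with the enhancement. Align the T1 map and masks to that same reference, since a displaced T1 map can produce similar rims. Drop the frames blurred by coughing, keep the true times of the rest, and extract the input function again before refitting, because the vessel moved too.

If the rims disappear and the tissue curves have no step at the cough, the scan should be usable. If faint rims remain, erode the masks by a voxel or two and use regional averages, leaving out small lesions. A persistent step may mean excluding him, as the first half alone is probably too short to measure subtle leakage comparably.

Apply the same correction and motion limit to everyone, and check that your results hold without him. Snug padding at the temples will help in future sessions.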